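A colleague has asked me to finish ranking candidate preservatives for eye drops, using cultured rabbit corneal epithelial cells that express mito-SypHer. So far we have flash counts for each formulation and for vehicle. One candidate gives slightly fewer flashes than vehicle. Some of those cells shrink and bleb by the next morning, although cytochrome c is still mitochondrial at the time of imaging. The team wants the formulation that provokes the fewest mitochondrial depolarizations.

The next-morning blebbing catches my eye, because it suggests apoptotic stress. Even before cytochrome c escapes, such stress can make depolarizations more frequent while fewer of them produce the pH rise we see as a flash. Our quiet candidate could be the most disruptive.

I will titrate TMRM for these cells and capture it simultaneously with SypHer, at least every second at 37°C. The event list must come from TMRM: abrupt, recovering dips beyond baseline noise, with each synchronous region counted once. Afterwards I will use SypHer to check focus and ask whether a flash began at the same place, give or take a frame.

For each cell I will calculate dips per minute and the share that flashed, aiming for about 60–200 dips per formulation over three or more runs. The dip rate sets the ranking, while the share shows whether the pH response is impaired.

Findings elsewhere are inconsistent, and corneal cells may behave differently. I will first check that about nine in ten dips flash in untreated cells and that both probes remain usable after exposure.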